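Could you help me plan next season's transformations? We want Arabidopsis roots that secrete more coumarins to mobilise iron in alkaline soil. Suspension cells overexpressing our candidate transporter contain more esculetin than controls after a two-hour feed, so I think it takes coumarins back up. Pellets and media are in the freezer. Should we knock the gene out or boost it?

The natural first move is a knockout, but that could remove the very secretion you want. Cells store esculetin largely as glycosides, and an exporter can run those stocks down while free esculetin climbs.

Before ordering constructs, assay your pellets and media for esculetin, esculin and any other conjugates. Sum the moles in each fraction, confirm similar recovery across cultures, and calculate pellet/(pellet + medium). If overexpressors keep proportionally less and their medium holds more, boost the gene. If they keep more and deplete the medium, try the knockout. Then verify secretion in root exudates.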